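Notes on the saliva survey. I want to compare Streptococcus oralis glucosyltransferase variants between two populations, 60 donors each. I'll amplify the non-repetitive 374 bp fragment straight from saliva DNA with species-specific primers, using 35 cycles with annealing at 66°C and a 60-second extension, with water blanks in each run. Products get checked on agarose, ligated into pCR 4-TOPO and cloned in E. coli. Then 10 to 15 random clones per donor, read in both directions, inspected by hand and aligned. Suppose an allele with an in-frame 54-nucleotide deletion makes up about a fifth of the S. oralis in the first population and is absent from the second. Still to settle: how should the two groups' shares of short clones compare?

I'm comparing a 320 bp product with a 374 bp one, so I first wonder whether PCR could manufacture the short form. A precise 54-base deletion would usually need direct repeats for slippage, or a strong hairpin that the polymerase could skip. This fragment is non-repetitive, and the high annealing temperature and generous extension work against such events. To erase the contrast, the same artefact would have to appear in a sizeable share of clones from the second population. That seems very unlikely, and an artefact would have no reason to favour one population.

Next I ask whether the short allele would be recovered preferentially. Sixty seconds is ample for either length, and both are easy TOPO inserts, so I expect only a slight advantage. Even a 1.5-fold overall bias would move 20% to only about 27%, and it could not create short clones where the allele is absent. Since 54 is divisible by three, both inserts also have the same frame relationship to the vector's lacZα-ccdB selection gene.

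Finally, 35 cycles could leave some long and short strands paired as heteroduplexes in donors carrying both alleles. These might give occasional mixed traces, which inspection in both directions should reveal. They could blur the proportion a little but would not remove the difference.

I therefore expect about a fifth of the first population's clones to be short, perhaps slightly more, and essentially none of the second's. With 600 to 900 clones per group, that is roughly 120 to 180 short clones against about zero. Individual donors may lie far from a fifth, depending on which strains they carry, so I would compare the groups using per-donor shares. The short clones should align with one clean 54-base gap at the same position, removing 18 amino acids.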